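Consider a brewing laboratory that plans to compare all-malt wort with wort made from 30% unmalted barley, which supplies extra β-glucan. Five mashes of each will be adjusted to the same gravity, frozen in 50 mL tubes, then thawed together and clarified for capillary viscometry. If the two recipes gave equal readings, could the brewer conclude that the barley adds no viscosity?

The liquid tested will have a different temperature history from the liquid of interest. Such a detour can disable a mixture's most sensitive ingredient and spare the others. Serum that has been routinely heated still supports cultured cells, for example, yet holds less of the signalling protein Wnt3a on its carrier, probably because that carrier is harmed.

In wort, the doubtful ingredient is β-glucan and the detour is freezing. Equal readings might reflect only the sugars and other stable solutes, leading the brewer to approve a recipe that runs thick.

In pig digesta, freezing and thawing can mask essentially all β-glucan thickening, probably through aggregation, and heating reveals it. Wort needs its own check. Read a few samples fresh, then read all thawed samples both before and after 10 minutes at 80°C in sealed tubes, mixed and returned to the measuring temperature. Heat the all-malt controls too, since their viscosity may also rise. Accept the negative only if the recipes also match when fresh and when heated.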